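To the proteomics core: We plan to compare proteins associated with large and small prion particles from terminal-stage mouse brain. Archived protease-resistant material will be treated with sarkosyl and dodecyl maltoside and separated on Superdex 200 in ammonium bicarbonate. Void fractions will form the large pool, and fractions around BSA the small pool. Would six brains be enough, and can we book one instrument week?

The replicate number depends on what distinguishes your groups, and these are defined by travel through a liquid that lacks the sample's solubilizers. In such a separation, surface binding can delay a particle enough to put it in the wrong class. Replication only repeats the misclassification.

Your small pool could consist largely of big particles accompanied by micelles. Proteins carried in those micelles would then look like reproducible partners of small oligomers.

Prions treated this way can elute near BSA at many times its mass, apparently held on the matrix until micelles wash them off. Late-disease particles are mostly large multimers, though small ones can prevail early in infection. Experience differs among labs, so please schedule a sizing pilot first. Scattering won't suffice, as micelles can swamp it.

Run the load and both pools on iodixanol velocity gradients with monomer and size standards, matching sample density to the top layer and including a detergent-containing gradient. If the late pool stays near the top while the early one sediments, we can estimate replicates from pilot variance. If both sediment rapidly, redefine the pools by sedimentation before booking the week.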